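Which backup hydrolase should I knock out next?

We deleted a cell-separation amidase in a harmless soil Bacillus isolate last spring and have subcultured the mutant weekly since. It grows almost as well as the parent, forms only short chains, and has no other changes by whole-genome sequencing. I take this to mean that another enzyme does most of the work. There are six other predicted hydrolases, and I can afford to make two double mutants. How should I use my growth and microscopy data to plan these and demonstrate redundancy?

Most people would rank the candidates by similarity and delete the best two in the existing strain. However, your case for redundancy rests on a mild phenotype measured after months of subculture. An amidase mutant can start out very sick and improve greatly within roughly five transfers, with sequencing revealing no suppressor. A newly made double could even look worse than your old single partly because it has had less time to adapt.

Spend your effort first on remaking the single mutant, unless you froze it at isolation. Freeze several independent colonies immediately, keeping the small and tacky ones, and log every transfer from construction onward. Score growth, texture and morphology straight away on plates, as the sickest isolates may not grow in liquid.

Next, carry these isolates and the parent through as many transfers as your working strain has had, and at least five. Freeze samples along the way, then compare early and late stocks side by side with as little regrowth as possible. Use gentle wet mounts to record all chain lengths and clumps, watching especially for loss of the longest chains. Judge each trait separately, since a lasting defect in one does not vouch for the rest. Sequence early and late cultures and complement the deletion, remembering that neither check establishes the original severity.

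If fresh mutants are much worse, report both states with passage numbers and use the earliest as your baseline. The other hydrolases evidently cannot cover the loss at first. If fresh and passaged mutants are equally mild, redundancy is a reasonable hypothesis, and you can test your best candidates using singles and doubles of matched, low passage. Inducible depletion can probe whether adaptation occurred inside the first colony.

The evidence for this recovery is qualitative and comes from one species, so only the comparison will tell you whether your Bacillus does it.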